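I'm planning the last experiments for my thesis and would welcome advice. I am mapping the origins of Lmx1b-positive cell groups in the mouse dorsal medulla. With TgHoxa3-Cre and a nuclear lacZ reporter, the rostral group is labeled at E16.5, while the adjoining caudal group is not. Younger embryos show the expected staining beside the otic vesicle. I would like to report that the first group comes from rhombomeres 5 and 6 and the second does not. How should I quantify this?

Your positive result is informative, but the negative needs another driver. TgHoxa3-Cre omits caudal r6, so the line between your two groups could simply be the place where recombination stops within that segment. Staining near the otic vesicle cannot tell you how much of r6 is included. Here is what I would do.

1. Set up three separate crosses to your nuclear reporter, using MafB-Cre, TgHoxa3-Cre and Egr2-Cre. The MafB-Cre cross matters most, because it covers r5 and the entire length of r6.

2. Collect stage-matched embryos when your neurons are specified, perhaps E11.5. Egr2-Cre marks r3 and r5, so its second stripe ends at the r5/r6 border. Measure the caudal extent of the other two domains from there. The edges may shift with reporter and background.

3. Score your groups separately. For every animal and driver, divide the nuclei positive for both beta-galactosidase and Lmx1b by all Lmx1b-positive nuclei in the group.

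4. Read the fractions together. Assign a group to r5 if every driver labels it, and to rostral r6 if only Egr2-Cre fails to. A group marked solely by MafB-Cre probably comes from caudal r6. If MafB-Cre also leaves it blank after you have verified coverage, you have support for another origin. Intermediate fractions could mean either mixed ancestry or mosaic recombination.

5. Look for Cre expression in the differentiated cells. Some neurons express MafB later, as do microglia, and that can produce label unrelated to birthplace.

6. If time allows, use each driver to remove a gene these neurons require, and see whether the defects follow the labeling. Caudal r6 assignments rest mostly on differences between lines, so corroboration is valuable.

Should your deadline rule out new mice, describe the caudal group as not derived from r5 or rostral r6, and state that caudal r6 remains untested.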